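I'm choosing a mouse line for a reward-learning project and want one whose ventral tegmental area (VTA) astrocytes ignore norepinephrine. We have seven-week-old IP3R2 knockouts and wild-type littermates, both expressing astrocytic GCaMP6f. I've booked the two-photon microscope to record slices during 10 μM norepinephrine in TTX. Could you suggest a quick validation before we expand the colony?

The usual validation counts responding somata, but knockout VTA astrocytes may mostly still respond, hiding a large loss of signal.

Image wild types first. Nearly every soma can activate at your dose, yet labs disagree for unknown reasons, so confirm this on your rig.

Then calculate ΔF/F0 = (F − F0)/F0 from a pre-drug baseline, and compare maximum, area and shape over the minute after response onset. Limited evidence suggests knockout plateaus about a third as high as wild-type oscillations. If yours show plateaus, this line cannot serve as a silent control.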